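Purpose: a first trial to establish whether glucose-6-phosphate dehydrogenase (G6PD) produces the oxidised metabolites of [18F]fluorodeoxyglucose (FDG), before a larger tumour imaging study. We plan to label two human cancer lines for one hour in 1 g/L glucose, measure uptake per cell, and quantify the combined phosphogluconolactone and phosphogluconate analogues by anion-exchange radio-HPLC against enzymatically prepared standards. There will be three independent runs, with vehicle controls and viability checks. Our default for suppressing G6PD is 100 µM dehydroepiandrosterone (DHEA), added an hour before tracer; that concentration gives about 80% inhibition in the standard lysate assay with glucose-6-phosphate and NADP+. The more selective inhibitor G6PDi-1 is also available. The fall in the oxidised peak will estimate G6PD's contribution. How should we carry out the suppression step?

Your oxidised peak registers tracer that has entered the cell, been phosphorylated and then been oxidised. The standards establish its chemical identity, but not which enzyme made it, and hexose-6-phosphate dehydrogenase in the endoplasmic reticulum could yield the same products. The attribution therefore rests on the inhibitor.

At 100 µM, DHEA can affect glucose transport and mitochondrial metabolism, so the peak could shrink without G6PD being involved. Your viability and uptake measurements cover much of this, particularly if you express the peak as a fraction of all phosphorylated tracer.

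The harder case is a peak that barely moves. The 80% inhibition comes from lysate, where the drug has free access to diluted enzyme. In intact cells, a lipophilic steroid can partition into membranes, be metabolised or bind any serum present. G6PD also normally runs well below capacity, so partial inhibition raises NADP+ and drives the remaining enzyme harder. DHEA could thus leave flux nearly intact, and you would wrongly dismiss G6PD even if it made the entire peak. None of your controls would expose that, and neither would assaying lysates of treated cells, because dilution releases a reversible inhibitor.

There is also a mismatch that G6PDi-1 would share. Inhibition is defined with glucose-6-phosphate, while your peak comes from FDG-6-phosphate, so the issue is whether either compound suppresses that particular reaction. Fluorine could alter how sugar, enzyme and inhibitor interact, and no measurement of native glucose flux would reveal it.

The outcome cannot be predicted from those principles. Experimental results indicate that both compounds can enlarge the oxidised peak in cells where G6PD knockdown shrinks it. Support for this is limited, results vary between laboratories, and the mechanism is unsettled. It is nevertheless enough to make either drug, or their agreement, a poor basis for your imaging study.

Suppress G6PD by siRNA instead, with hexose-6-phosphate dehydrogenase silenced in separate wells and non-targeting siRNA as the reference. Verify protein loss by immunoblot after roughly three days, then label as planned. Include each inhibitor beside vehicle in the first run to find out whether the reversal occurs in your lines. Base the attribution on a fall in both the oxidised fraction and its amount per cell after knockdown, bearing in mind that residual enzyme may sustain part of the peak.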